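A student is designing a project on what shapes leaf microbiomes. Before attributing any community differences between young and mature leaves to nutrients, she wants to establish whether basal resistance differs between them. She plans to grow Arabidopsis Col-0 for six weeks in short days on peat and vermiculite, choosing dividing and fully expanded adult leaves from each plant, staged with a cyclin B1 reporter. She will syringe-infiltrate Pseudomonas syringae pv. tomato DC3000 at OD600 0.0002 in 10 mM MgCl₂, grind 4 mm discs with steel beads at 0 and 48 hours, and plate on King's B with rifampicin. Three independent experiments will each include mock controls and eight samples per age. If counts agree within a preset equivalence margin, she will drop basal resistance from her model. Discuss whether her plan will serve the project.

The decision at stake is whether equal growth of one pathogen justifies removing immunity from a model of a whole leaf community. That requires both a sound measurement and a strain that responds to the defences in question.

The measurement looks sound. Short days should keep six-week-old plants vegetative, and sampling both stages from each plant controls for plant age. The inoculum, roughly 100,000 cells per millilitre, leaves room for growth over 48 hours. Young leaves may take up different volumes per disc, but the initial counts will reveal this. Rifampicin excludes most resident bacteria, and the preset margin avoids mistaking a nonsignificant difference for equivalence.

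The strain is more troublesome. DC3000 is virulent on Col-0 because it injects type III effectors that suppress pattern-triggered immunity, and it produces coronatine, which opposes salicylate signalling. Its growth reports the resistance remaining after that suppression. Young and mature leaves could mount quite different defences yet support similar counts, because the pathogen disables both. Most leaf commensals lack this equipment and would still experience the difference. Mock controls cannot expose the problem, and she could end up crediting nutrients with an effect of immunity.

Infiltration also bypasses the cuticle and stomata, so the result applies only to the leaf interior. This limits its scope, but is reasonable for comparing tissue defences without confounding them with bacterial entry.

As written, the plan carries a real risk of discarding basal resistance wrongly. The weakness in the inference is fairly certain, although a hidden age difference is only a possibility. She should make two changes. First, infiltrate a secretion-deficient DC3000 hrcC mutant alongside the wild type at both leaf stages. Second, run that comparison in an immune-compromised line, such as bak1-5 bkk1 cerk1, because low hrcC counts could reflect either defence or poor access to nutrients. Only if losing immunity benefits the mutant equally at both stages should she set aside an age difference in internal basal resistance.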